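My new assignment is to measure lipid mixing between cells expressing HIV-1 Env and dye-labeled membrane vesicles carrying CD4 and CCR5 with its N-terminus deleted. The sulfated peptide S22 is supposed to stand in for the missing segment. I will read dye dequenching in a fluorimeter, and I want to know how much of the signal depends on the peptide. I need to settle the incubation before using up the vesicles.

My instinct is to dock the vesicles and add S22 shortly before warming. In cell–cell fusion, though, that forfeits a severalfold gain that at least one Env gets from having peptide throughout a cool hold. Vesicles may differ, so I will test them. One sample gets 200 μM S22 at mixing, 2 h at 27°C, then 2 h at 37°C. Another gets the same dose directly at 37°C. Each has a peptide-free control, and I will record from mixing onward. I will keep the hold only if it clearly increases peptide-dependent dequenching.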